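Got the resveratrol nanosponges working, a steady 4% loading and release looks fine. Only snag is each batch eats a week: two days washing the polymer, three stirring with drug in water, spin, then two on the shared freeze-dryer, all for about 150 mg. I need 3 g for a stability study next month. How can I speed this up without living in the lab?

Make one big batch, since most of that week is waiting and 3 g takes little longer than 150 mg. A single lot is also better for a stability study.

1. Wash all the polymer at once, enough for about 4.5 g of product at your usual yield. Dry it and keep it desiccated.
2. Run a 500 mg pilot with the same concentrations, sampling at 8, 24, 48 and 72 hours. Loading often levels off by 24 hours, which would save two days.
3. If loading and release match, make the remaining 4 g. Keep the solids fully suspended, wrap the flask in foil because resveratrol isomerises in light, and spin at the same g force.
4. Book one freeze-dryer run now, allowing an extra day. Freeze in layers no more than 1 cm deep, and check beforehand that the condenser can hold the volume.

If mixing suffers at scale, run several smaller flasks in parallel, assay each, and blend them. If the freeze-dryer is the bottleneck and your product is the pellet, try vacuum drying at 35 to 40 °C. Soaking the polymer in a concentrated ethanol solution of resveratrol and filtering off the solid also avoids the freeze-dryer, and may raise loading because far more drug is dissolved. Test a little first, as some polymers turn sticky in ethanol. Either change can alter crystallinity and release, so I'd keep them as fallbacks.

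Before starting the study, measure loading, release and moisture on the final blend as your time zero.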